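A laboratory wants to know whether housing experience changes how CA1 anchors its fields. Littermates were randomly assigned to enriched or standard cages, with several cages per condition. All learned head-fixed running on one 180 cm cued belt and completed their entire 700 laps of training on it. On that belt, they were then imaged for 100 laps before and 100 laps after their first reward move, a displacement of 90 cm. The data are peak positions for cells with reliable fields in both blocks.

Start from what each anchor predicts. A field tied to the belt moves by zero, while one tied to reward moves by L/2, where L is belt length. Because the belt loops, a peak change Δ gives the distance d = min(|Δ|, L − |Δ|).

Peaks also jitter, so allow a tolerance w, set where a fixed-reward shift histogram falls to chance. Space-referenced cells then satisfy d ≤ w, goal-referenced cells satisfy d ≥ L/2 − w, and the remainder are intermediate. Random remapping spreads d evenly between zero and L/2, placing 2w/L in each referenced class. For w = 15 cm, that is one sixth.

Would the comparison need a term for environment order? It would if some measurements came from a second belt, where goal coding can dominate even after matched training. That finding has limited support and varies among laboratories, so two-belt designs should check it with a lap-matched retest. Here every lap was run on the first belt, and the term vanishes. Calculate the three fractions per mouse and compare housing conditions as usual, accounting for shared cages.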